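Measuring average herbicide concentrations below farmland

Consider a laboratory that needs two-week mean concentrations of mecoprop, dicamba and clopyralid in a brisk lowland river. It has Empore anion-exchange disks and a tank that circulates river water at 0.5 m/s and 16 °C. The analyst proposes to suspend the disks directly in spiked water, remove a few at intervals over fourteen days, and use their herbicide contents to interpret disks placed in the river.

The first constraint is how long the disk physically lasts. In fast river water, a bare disk can begin to lose its integrity after about seven days. The second week of this calibration is therefore likely to supply disks that are difficult to handle or extract, which no cleanup can remedy. Bare disks also collect humic stain, give more scatter and approach equilibrium sooner. Their rapid uptake suits presence-or-absence screening over one to four days. Evidence for the seven-day limit is narrow and the cause unknown, so expose spares locally before attempting longer.

For average concentrations, proceed as follows.

1. Soak 0.2 µm polyethersulfone membranes overnight in methanol and rinse. Condition the disks with acetone, methanol, water, 1 M sodium hydroxide and water. Keep them wet and cover each with a membrane.
2. Check recovery by eluting spiked, dried disks with 10 mL of 9:1 ethyl acetate/acetic acid. Evaporate all acetic acid before methylation. Clopyralid, with a pKa near 2, may recover poorly.
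3. Expose the covered assemblies and withdraw replicates at intervals. Renew the spiked water before about 10% of its volume has been cleared, measuring concentrations before and after.
4. Fit each compound's accumulated mass to M(t) = M∞(1 − exp(−kt)) and calculate its half-time, ln(2)/k.
5. Regress mass on time up to the half-time. Divide the slope by mean water concentration to obtain the sampling rate, Rs.
6. Choose the deployment length from the fastest-equilibrating compound. Even with a cover, its half-time may be only six days. Extend the window only if later points barely alter the slope, since sampling beyond the linear period underestimates a steady concentration. A fortnight may require consecutive deployments.
7. At retrieval, record each disk's condition, calculate concentration as M/(Rs × t), and compare replicates.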